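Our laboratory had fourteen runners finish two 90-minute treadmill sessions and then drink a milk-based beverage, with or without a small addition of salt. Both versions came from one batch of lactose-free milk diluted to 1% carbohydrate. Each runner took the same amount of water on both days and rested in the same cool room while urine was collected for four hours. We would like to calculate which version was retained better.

Retained water equals water consumed minus urine, stool water and evaporation. In a paired difference, any term shared by both visits drops out. Stool water can fail to drop out when a concentrated drink leaves unabsorbed carbohydrate holding water in the bowel after exercise. These drinks share one very dilute, lactose-free base, so that cause is absent. Intake and resting conditions also match, leaving

retention with salt − retention without = urine without salt − urine with.

Calculate this for each runner, and report the mean with its confidence interval as usual.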